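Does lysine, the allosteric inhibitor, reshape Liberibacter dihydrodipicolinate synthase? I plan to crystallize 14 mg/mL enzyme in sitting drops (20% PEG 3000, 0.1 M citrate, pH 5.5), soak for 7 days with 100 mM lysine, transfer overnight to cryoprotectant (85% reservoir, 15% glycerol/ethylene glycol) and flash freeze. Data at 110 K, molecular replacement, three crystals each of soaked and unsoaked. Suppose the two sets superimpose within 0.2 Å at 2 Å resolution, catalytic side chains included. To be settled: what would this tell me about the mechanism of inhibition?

Your comparison assumes that lysine is the only difference between the sets, so the first thing to ask is whether it is still there at freezing. Your cryoprotectant contains none. A small, reversibly bound ligand can diffuse out of a crystal in minutes to hours, so an overnight transfer is effectively a back-soak, however well the seven days loaded the sites. Binding may also be weaker at pH 5.5 than under assay conditions. Substantial or complete loss is plausible, and you could be comparing empty enzyme with empty enzyme. At 2 Å, omit maps should show whether the sites are well occupied.

Even with full occupancy, there is the lattice. It may seem to cancel because both sets share it, but it was built from lysine-free enzyme and can hold the subunits in that arrangement. It therefore suppresses the very difference you want to measure. Allosteric shifts can involve energies of only a few kJ/mol, comparable to packing contacts, so this is large enough to hide a real change. Three crystals of the same form all share that restraint.

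The conditions could also conceal a response. At pH 5.5, without pyruvate and at 110 K, both sets may sit in a state that differs from the working enzyme, and changes in motion or proton transfer need not move the average coordinates.

As planned, the match would tell you very little about the mechanism. Without lysine density it says nothing about inhibition, and with good density it shows only where lysine binds and that this crystal form accommodates it without rearranging. It would not establish that inhibition occurs without a conformational change. Keep lysine in the cryoprotectant, shorten the transfer and give the controls a matched mock soak. Then co-crystallize with lysine, ideally with pyruvate and nearer the assay pH, and check inhibition under those conditions. If independently grown, fully occupied crystals still match, a dynamic or electrostatic mechanism becomes worth pursuing in solution.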